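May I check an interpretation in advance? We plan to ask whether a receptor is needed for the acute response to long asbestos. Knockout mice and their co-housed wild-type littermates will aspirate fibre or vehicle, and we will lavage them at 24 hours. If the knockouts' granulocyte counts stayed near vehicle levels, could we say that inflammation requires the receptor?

Genetic background would be most people's first objection, and littermates deal with it.

I would look instead at the separation that precedes your count. What it delivers depends on the target's physical state as well as its amount. For example, brain extracts from mice with loose amyloid plaques can top a ranking of soluble aggregates after moderate centrifugation and come last after ultracentrifugation, probably because dispersed fragments then sediment.

Lavage is your separation. Knockouts might recruit few cells, or might hold many in thickened, congested tissue. I can't predict which, but in the second case you would call a dispensable receptor essential.

So that result alone would not suffice. After long mineral fibres, counts can be modest despite severe acute lesions, even reversing group order, possibly because affected regions wash out poorly. Include separate mice of both genotypes and treatments for histology at 24 hours. Fix their lungs without lavage, and score infiltrates and thickening blind in every lobe. Infer a requirement only if the knockouts are low on both measures.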